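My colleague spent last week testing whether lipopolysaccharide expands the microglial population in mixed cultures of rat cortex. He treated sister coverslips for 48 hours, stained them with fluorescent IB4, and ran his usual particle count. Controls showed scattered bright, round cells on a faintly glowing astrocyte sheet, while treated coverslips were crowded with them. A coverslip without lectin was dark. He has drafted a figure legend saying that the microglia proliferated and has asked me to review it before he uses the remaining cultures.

Most people would first lower the threshold to see whether any faint cells had been left out. Here that would settle little, because ramified microglia can be barely brighter with IB4 than the sheet around them, and both would enter the count together. Round, activated cells stand out easily. His treatment could therefore have raised the count severalfold simply by making existing cells visible. The dark control coverslip says nothing about cells the lectin missed.

My main recommendation is to take the total from Iba1, which labels both forms. I would repeat the work as follows.

1. Fix treated and untreated sisters for 25 minutes in 4% paraformaldehyde. Permeabilize in 0.1% Triton X-100, then give them two hours in 2% donkey serum.
2. Stain them together with rabbit anti-Iba1 overnight at 4°C. Try 1:800 first, and titrate until untreated cells show their thin branches.
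3. Add a Cy3 secondary for an hour, counterstain the nuclei, and include FITC-IB4 in calcium-containing buffer.
4. Photograph ten or more random fields per culture at one exposure, without consulting the green channel to pick them.
5. Count all nuclei lying within Iba1-positive bodies, and divide by the area imaged.
6. Count which of those cells are round and IB4-bright, using constant size and brightness limits calibrated on coded, hand-scored images. Divide by the total to obtain the round fraction.

The concern rests on qualitative co-staining, so I cannot say how many cells he missed. He can find out by scoring untreated fields in green first, then checking what share of the round and of the ramified Iba1 cells he had marked.

If the round fraction rises while total density holds steady, his legend should describe a change in morphology, with MHC II or IL-6 to support activation. Only a higher Iba1 density would support an expanded population.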